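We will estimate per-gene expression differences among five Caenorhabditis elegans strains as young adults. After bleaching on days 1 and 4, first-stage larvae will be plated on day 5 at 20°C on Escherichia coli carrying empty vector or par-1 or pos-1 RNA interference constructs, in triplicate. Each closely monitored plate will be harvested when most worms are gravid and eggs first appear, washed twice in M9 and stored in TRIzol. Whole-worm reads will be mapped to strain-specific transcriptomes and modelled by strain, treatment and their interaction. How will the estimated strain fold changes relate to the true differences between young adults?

What these reads measure is each transcript's share of the RNA in whole worms, so I need to ask what could produce a strain difference if young adults of all five strains really expressed their genes identically.

Developmental age is my first candidate, because oogenesis and yolk transcripts change steeply around the start of reproduction. Harvesting at a fixed time could turn different growth rates into large apparent expression differences. Here, though, each plate is synchronised, watched closely and harvested at its own developmental landmark. I would expect the remaining mismatch to be roughly an hour or two, which might affect the most rapidly changing genes but should not distort the whole comparison.

Next I think about embryos inside the mothers, which washing cannot remove. Strains that retain more eggs would contribute more embryonic RNA, and par-1 or pos-1 knockdown alters those embryos. At first laying, however, there has been little time for eggs to accumulate, and the embryos are mostly early and dominated by maternal transcripts. Some embryo-specific genes could shift, but a broad effect would require much larger differences in embryo load than I expect at this stage. The knockdowns mainly harm the offspring, so the harvest landmark remains usable, and the interaction term accommodates strain differences in RNA interference.

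Finally, sequence divergence could imitate low expression if reads failed to map. Strain-specific transcriptomes largely remove that bias, leaving a small set of highly divergent, duplicated or missing genes that need individual inspection.

I therefore expect the estimated fold changes to track the true young-adult differences in direction and approximate size, without general inflation or compression, and to lie near zero on a log scale where strains do not differ. I would take baseline differences from the empty-vector strain contrasts and read the interactions as strain-specific responses to RNA interference.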